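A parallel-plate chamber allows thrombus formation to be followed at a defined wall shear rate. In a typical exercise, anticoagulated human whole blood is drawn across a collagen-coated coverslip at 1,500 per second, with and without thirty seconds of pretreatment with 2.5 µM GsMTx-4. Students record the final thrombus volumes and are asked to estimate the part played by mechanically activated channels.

Inhibition relative to untreated blood can exaggerate that part. The ATP receptor P2X1 also promotes thrombus growth, and this dose of GsMTx-4 weakens its calcium response by around 40%.

Add two solvent-matched runs from the same donor: 1 µM NF449 alone (N), and NF449 with GsMTx-4 (NG). NF449 blocks P2X1 in both, so their difference reflects other targets. Confirm full blockade by showing that NF449 abolishes the α,β-methylene ATP calcium response in apyrase-treated washed platelets. Report 100 × (1 − NG/N) as the GsMTx-4-sensitive percentage of the volume remaining after P2X1 blockade.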